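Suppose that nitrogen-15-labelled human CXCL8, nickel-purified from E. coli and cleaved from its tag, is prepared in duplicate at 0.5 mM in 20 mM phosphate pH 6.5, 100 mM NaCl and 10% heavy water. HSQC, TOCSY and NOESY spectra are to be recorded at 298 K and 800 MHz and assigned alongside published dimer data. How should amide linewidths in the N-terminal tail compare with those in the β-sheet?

Picture one CXCL8 chain after tag cleavage and concentration. With its two disulfides formed, it pairs with a neighbour through the first β-strand. Its sheet amides now tumble with a 16 kDa dimer, roughly once every 8 to 10 ns, while the residues before Cys7 move much faster on their own.

Could it join larger aggregates, or spend much time alone, during days in the tube? With a dissociation constant of roughly 10 µM or less, about 90% or more of chains are paired at 0.5 mM. This basic protein is also soluble and stable in such buffers. Modest further association would broaden the sheet more than the tail, reinforcing the contrast, and substantial changes would show against the published dimer shifts.

The exposed tail also swaps amide protons with water. At pH 6.5 and 298 K, roughly one to ten exchanges per second add only a few hertz at most, too little to cancel its mobility. The first residue or two after the terminal amine exchange faster and may be weak or absent.

Expect the tail amides to be clearly narrower than the sheet amides, generally taller, and clustered around 8 to 8.5 ppm with few long-range NOEs. That advantage should fade towards the disulfide-anchored Cys7 and Cys9.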